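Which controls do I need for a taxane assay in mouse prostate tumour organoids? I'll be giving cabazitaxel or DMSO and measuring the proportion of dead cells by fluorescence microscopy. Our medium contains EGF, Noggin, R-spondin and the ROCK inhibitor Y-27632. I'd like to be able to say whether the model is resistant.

Grow organoids with and without Y-27632, and give each set both DMSO and cabazitaxel wells. One medium is a weak basis for claiming resistance, because this supplement can hide drug-induced death. It abolishes core killing by the GCN2 inhibitor TAP20 in floating human colon cancer spheres. That doesn't extend to every treatment, and results differ from lab to lab, so your mouse model needs its own comparison.

Don't simply remove it from everything, though. In prostate organoids, withdrawing Y-27632 can stall growth and itself hide the response to cabazitaxel. Your two DMSO groups therefore deserve particular attention. Compare their viability, growth and compaction first, then score each drug group against DMSO in the same medium.

If killing is similar in both, keep your recipe. If it appears in just one, report both conditions with their control growth and don't claim resistance. If neither shows killing and the controls work, report none at that dose and time. If supplemented organoids don't respond and unsupplemented controls die or stop growing, call sensitivity undetermined.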